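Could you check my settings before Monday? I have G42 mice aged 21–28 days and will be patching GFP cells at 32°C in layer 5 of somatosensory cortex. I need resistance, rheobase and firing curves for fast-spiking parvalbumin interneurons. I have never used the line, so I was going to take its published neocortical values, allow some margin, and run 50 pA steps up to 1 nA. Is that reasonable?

Yes, go ahead. Borrowed values become risky when a line is taken outside the region where it was characterized, particularly if its labeling there is sparse or displaced. It may then mark another kind of neuron. In piriform cortex, for example, G42 cells adapt, have resistances around 450 MΩ and reach only about 70 Hz. Your cells are in neocortex, where G42 is known to mark fast-spiking parvalbumin cells, so you need no extra mouse line or identity study.

Plan for resistances of several tens of megohms, spike half-widths near 0.4 ms and maximum rates around 200 Hz, with little adaptation. Voltage change equals current times resistance, so at 65 MΩ each 50 pA step moves the cell about 3 mV, which is a sensible spacing. Begin with a few negative steps for resistance, then work upward. Expect rheobase at several hundred picoamperes, and extend the series if firing is still rising at 1 nA. Sample at about 50 kHz to resolve the narrow spikes, balance the bridge, and apply your normal quality criteria.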